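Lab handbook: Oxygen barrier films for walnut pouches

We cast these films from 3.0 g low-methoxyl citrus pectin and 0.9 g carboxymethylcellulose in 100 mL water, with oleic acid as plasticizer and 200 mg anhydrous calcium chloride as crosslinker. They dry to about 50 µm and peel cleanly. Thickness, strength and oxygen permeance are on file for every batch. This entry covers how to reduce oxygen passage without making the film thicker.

Replace the chloride with 336 mg anhydrous calcium propionate, which supplies the same calcium.

1. Weigh 1.68 g propionate per gram of anhydrous chloride. Matching moles matters because extra calcium can crack the film. Calcium acetate monohydrate, at 317 mg, is the alternative.
2. Dissolve the salt in 25 mL of the batch water, add it gradually, and stir vigorously for 30 minutes at 75 °C to avoid lumps.
3. Cool and confirm a pH of about 4.4–5.0. Chloride pulls the mixture toward 3.5, pectin's pKa, where only half its carboxyl groups are ionized. The weakly basic salts leave about 90% or more available for calcium bridging, which probably explains their better oxygen barrier.
4. Spread with a 1.2 mm blade gap if pouring is difficult, since viscosity may double. Dry at 40 °C for 18 hours.
5. Test replicates beside chloride films at the walnuts' storage humidity, because results differ between labs and moisture may change the gain. Compare permeance multiplied by thickness, so that a thicker film is not mistaken for a better material.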